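PAX7 staining is meant to count muscle progenitors in mouse fetuses. I read that in mutants lacking certain gene regulators it can show none, although a reduced population exists, probably with too little PAX7 per cell. A protocol optimised on mutant tissue reveals them.

Whole-well fluorescence is meant to measure oxidants in macrophages. Inflammatory stimulation bursts normal cells, which stop contributing, so their response is understated beside that of mutants that stay intact. In both assays, the affected cells slip out of the measurement.

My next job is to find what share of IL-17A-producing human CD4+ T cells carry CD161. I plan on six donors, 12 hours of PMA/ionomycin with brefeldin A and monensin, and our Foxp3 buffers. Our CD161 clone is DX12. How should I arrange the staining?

I'll be classifying cells after a treatment that could make the responders unrecognisable. In CD8+ cells this stimulation depletes surface CD161, apparently by internalization. I suspect that CD4+ cells do likewise, which would make my share too low.

My stimulus corresponds to the mutation or the inflammation, and CD161 to the lost signal. The macrophages need protection from bursting, but my cells should still be there, like the progenitors, needing a better stain. In CD8+ cells, DX12 retrieves at least some signal after permeabilization.

I'll therefore fix, permeabilize, block Fc receptors, and add DX12 with anti-IL-17A for 30 minutes at 4°C. First I'll compare this with surface staining in a few donors, dividing stimulated by unstimulated CD161+ frequency for each order. If I'm right, the later stain should bring that ratio nearer one, while the orders should roughly agree in resting cells.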